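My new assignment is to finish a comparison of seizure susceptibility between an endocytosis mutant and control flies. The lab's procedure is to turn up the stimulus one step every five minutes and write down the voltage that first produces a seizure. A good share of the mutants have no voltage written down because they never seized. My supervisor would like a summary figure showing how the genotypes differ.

What catches my eye is that no fly met a strong stimulus fresh. Subthreshold trains may protect against later seizures despite the pauses, and more in one genotype, so I can't read those blanks as high thresholds. Support for this is slim, which means checking it here.

I'll split new flies of each genotype randomly between our procedure and one beginning above the typical seizure voltage, ending at the same ceiling. My figure will show the fraction seizing under each. I'll claim baseline resistance only if the mutants seize less both ways.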